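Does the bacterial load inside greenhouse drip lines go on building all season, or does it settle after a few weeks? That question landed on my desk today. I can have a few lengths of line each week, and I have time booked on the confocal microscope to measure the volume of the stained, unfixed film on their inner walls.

Above all, I must save half of every length for counting. I'll sonicate and scrape its film into filtered, dechlorinated water, measure intracellular ATP, count total and intact cells on the flow cytometer, and divide each total by the wall area. The remaining half goes under the microscope.

Images alone could suggest that growth has stopped too early. Heavy biofilm on PVC in one chloraminated drinking-water system can show hollow-looking clusters and a biovolume that misses rising cell numbers. For drip lines that is a possibility to check. I'll let counts and ATP decide whether the load has settled.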